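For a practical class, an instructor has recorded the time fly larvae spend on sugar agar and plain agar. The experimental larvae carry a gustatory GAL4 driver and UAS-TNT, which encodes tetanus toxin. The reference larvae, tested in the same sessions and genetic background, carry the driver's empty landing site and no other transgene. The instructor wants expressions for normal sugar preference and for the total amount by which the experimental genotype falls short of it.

The usual approach takes the reference mean as normal and subtracts the experimental mean. Its flaw appears when reference animals express inactive toxin, which can itself lower a response partway toward the silenced level.

To see the consequence, let B be mean preference without toxin expression, and let d be any loss caused by expressing inactive toxin. A reference group expressing that protein has mean R = B − d. If the active-toxin mean is T, the apparent deficit is R − T = (B − T) − d. Both normal preference and the total deficit are therefore understated by d.

Here, the reference larvae carry no toxin gene. There is no d to subtract, so R = B and the ordinary calculation holds.

For each plate, calculate (time on sugar − time on plain agar)/total time. Average the reference plates to estimate normal preference. Subtract the experimental mean to obtain R − T, and give confidence intervals using plates as replicates. This difference includes every effect of the experimental genotype, which is the total the instructor asked for.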